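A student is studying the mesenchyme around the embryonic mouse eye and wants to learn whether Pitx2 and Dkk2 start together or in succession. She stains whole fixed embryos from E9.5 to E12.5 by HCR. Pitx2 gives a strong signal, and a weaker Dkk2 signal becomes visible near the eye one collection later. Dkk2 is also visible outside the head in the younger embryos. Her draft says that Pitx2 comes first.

**Question 1. Do her observations establish the order?**

They do not. In dense facial mesenchyme, a fixed whole mount may fail to reveal a transcript while it is scarce, so the weaker gene can seem to start later than it does. Dkk2 outside the head shows that the probes work, but says nothing certain about detection beside the eye. A negative that persisted with additional probe would be equally inconclusive.

**Question 2. What experiment should supply the dates?**

She needs HCR for both genes on fresh-frozen sections, above all at the ages that appeared to lack Dkk2.

Embryos are dissected without delay in cold, RNase-free PBS and staged by their features. Unfixed heads are embedded in OCT, frozen immediately on dry ice, and stored at −80°C. The complete eye region is cut into serial 12–20 µm sections on charged slides.

As a starting protocol, the slides receive about 15 minutes in cold 4% paraformaldehyde, then five minutes each in 50% ethanol, 70% ethanol and two changes of absolute ethanol. They are rinsed in PBS, and protease is initially withheld. Prehybridization lasts 10–30 minutes at 37°C, after which both probe sets are applied at 4–16 nM, followed by standard washing and amplification.

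She selects the concentration giving the best signal over background in the youngest positive periocular tissue. Dkk2 is read in a channel with minimal autofluorescence, and confocal settings stay the same across ages.

**Question 3. What may she then conclude?**

A gene is detected when adjacent sections from several embryos exceed no-probe controls. She examines progressively younger heads until the region is negative, then gives the first positive stage and names the preparation. A positive E9.5 sample means onset at or before E9.5, and a shared first stage means that the order remains unknown.

Her original order could still hold. The whole-mount delay has only narrow, qualitative support, and her own sections are the test of whether it affects this region.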